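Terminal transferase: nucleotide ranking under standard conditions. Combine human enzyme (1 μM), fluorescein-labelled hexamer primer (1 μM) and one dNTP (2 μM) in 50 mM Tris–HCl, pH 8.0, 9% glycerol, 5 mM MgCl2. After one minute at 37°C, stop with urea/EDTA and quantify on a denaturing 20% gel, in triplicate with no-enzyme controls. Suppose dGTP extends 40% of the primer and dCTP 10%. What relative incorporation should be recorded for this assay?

Let's follow the labelled primer from tube to gel. We start with 1 μM, and each molecule either stays a hexamer or gains one or more nucleotides. EDTA removes the magnesium and urea denatures the enzyme, fixing that distribution. The gel then separates the hexamer from its products, all carrying one fluorescein. Summing the product bands and dividing by the lane total gives 0.4 μM extended primer with dGTP and 0.1 μM with dCTP.

We might worry that 2 μM nucleotide leaves the enzyme unsaturated, so that dGTP wins through tighter binding. That could explain much of the gap, and it would matter if we were claiming a difference in maximal catalytic rate or processivity. Here we are comparing nucleotides at one stated concentration, so binding is a legitimate part of the result.

Next we follow the nucleotide, which can also go onto a primer that has already been extended. A primer carrying three additions counts only once in our percentage. If additions were roughly random and independent, 40% and 10% extension would correspond to about 0.51 and 0.11 additions per starting primer, or roughly fivefold. That would use only about a quarter of the dGTP. Longer tails could shift the nucleotide ratio further, but reversing the ranking would require dC tails averaging over four times the length of the dG tails, which is unlikely for the poorer substrate. Weighting each band by its number of additions would give that separate quantity if we wanted it.

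We should record dGTP above dCTP by fourfold, measured as the fraction of primer extended. With dGTP set to 100%, dCTP is 25%, at 2 μM dNTP in this magnesium buffer after one minute at 37°C.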